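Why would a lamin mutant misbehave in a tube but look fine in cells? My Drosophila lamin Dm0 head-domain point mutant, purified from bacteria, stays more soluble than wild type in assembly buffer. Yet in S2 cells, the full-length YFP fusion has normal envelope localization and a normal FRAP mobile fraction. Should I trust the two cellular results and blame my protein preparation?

Your preparation may be fine. Cells farnesylate Dm0, whereas bacteria do not, and membrane attachment can give a weak polymerizer both a convincing rim and low mobility. Those readouts aren't independent votes. Prevent the modification with a cysteine-to-serine change in CaaX, in your control as well as your mutant. Image and bleach this pair alongside the original pair in S2 cells, matching expression and compartments. If the mutant is more mobile or cytoplasmic than its control only when unanchored, suspect masking. The evidence for this effect is slim, so let those four constructs decide.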